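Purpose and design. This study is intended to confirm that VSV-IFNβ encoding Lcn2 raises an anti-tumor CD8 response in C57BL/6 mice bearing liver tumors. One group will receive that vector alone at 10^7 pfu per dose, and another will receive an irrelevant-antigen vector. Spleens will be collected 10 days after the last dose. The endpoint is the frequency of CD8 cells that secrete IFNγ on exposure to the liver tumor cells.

Timing. A day 10 harvest can miss a response when a vector is given at about one-third of the full dose, as happens in a pool of three. The response takes weeks to develop, and at that dose it may be undetectable early yet positive around day 30. Here the Lcn2 vector is given alone at the full 10^7 pfu, and a day 10 ELISPOT detects its anti-tumor response in this model. The planned date therefore answers the question.

Procedure and analysis.

1. Mice will be assigned to their groups and harvest date before dosing. Any deaths will be reported by group.
2. The control vector will be given at 10^7 pfu by the same route and on the same schedule. No checkpoint blockade is planned, so a blockade-only group is unnecessary.
3. On day 10, CD8 cells will be purified from each spleen, counted and cultured with liver tumor cells in a 48-hour IFNγ ELISPOT.
4. Each mouse will also contribute unstimulated wells to measure background, and wells with unrelated tumor cells or Lcn2 peptides to assess specificity.
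5. Replicate wells will be averaged. Net spots per million will be calculated as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated.
6. The primary comparison will be the net response to liver tumor cells in the Lcn2 group against that in controls harvested on the same day. The mouse is the unit of analysis, and the difference will be reported with its confidence interval.

Interpretation. The endpoint shows whether a response is present. It will not be described as the peak response or as evidence of longer survival, which needs a separate experiment. The harvest will proceed on day 10, and a tumor-specific response clearly above the vector control will be accepted as confirmation.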